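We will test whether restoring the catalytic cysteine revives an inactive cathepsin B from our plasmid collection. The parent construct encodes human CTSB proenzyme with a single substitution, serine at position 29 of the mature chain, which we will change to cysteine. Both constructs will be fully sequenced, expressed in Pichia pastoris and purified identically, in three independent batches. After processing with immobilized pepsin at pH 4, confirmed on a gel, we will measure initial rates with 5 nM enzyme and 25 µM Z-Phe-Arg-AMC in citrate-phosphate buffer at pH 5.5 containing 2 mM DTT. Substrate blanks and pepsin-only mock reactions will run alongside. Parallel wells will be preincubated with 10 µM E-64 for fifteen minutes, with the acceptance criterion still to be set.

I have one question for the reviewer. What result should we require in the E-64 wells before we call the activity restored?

Cys29 is the nucleophile of mature cathepsin B and also the residue that E-64 alkylates, so the substitution that restores activity should restore sensitivity to the inhibitor with it. At 10 µM against 5 nM enzyme, you have a two-thousandfold excess of an irreversible inhibitor, and fifteen minutes is ample. I would expect essentially complete inhibition.

There is little opportunity for active enzyme to escape. E-64 reacts very slowly with simple thiols, particularly at pH 5.5, so the DTT should keep the cysteine reduced without consuming the inhibitor. Propeptide fragments left after processing could occupy the active site, but they bind reversibly and would at most delay inactivation.

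Nor is another protease likely to mislead you. Any pepsin shed from the beads is insensitive to E-64, works poorly at this pH and is covered by your mock reactions. A copurifying Pichia enzyme might cleave Z-Phe-Arg-AMC, and might even be inhibited by E-64, but it should appear equally in the identically purified serine parent. That comparison ties the activity to residue 29, while full sequencing and the processing gel exclude a second mutation or unequal maturation as the explanation.

I would require E-64 to remove at least 95% of the blank-subtracted initial rate of the cysteine construct in each of the three batches, with the uninhibited rate standing clearly above both the serine parent and the pepsin mock. The exact percentage is a convention that allows for measurement noise, and I am confident that properly restored enzyme will pass it, with the inhibited wells falling to about background. The parent needs no percentage criterion, since it should have almost no rate to inhibit. Enter that threshold and proceed as designed.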